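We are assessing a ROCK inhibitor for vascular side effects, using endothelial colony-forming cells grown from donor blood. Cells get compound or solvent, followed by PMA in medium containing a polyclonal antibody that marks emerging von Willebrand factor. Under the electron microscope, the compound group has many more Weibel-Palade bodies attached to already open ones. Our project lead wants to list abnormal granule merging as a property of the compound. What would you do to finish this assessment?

Images like these can arise when two obstacles to release coincide. The antibody holds cargo at the exit, while a compound that weakens actomyosin contraction may slow its expulsion. Retained cargo probably stalls clathrin-mediated retrieval, leaving the open granule available for further fusion. Actin disruption by itself keeps granules open for minutes without increasing such fusion, and antibody by itself does little, so a clean solvent control does not clear your label.

Before listing anything, split each donor's cells into compound and solvent groups, and stimulate each with and without antibody. After fixation, label the unpermeabilised cells with anti-VWF and 10 nm gold. Use serial sections to find the proportion of fused granules clearly contacting another, which is a proxy for merging.

Credit the compound only with its difference from solvent in the antibody-free pair. The difference with antibody, minus that value, measures the interaction. If an excess remains without antibody, investigate whether the compound impairs release or retrieval. Evidence beyond one cell type is thin, so either outcome is possible.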